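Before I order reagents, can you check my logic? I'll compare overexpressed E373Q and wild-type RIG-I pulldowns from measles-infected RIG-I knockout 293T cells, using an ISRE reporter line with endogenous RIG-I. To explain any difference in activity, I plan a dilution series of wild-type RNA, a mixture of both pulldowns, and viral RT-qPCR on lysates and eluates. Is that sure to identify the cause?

The mass of RNA in an E373Q pulldown is no guide to its activity: expect about triple the wild-type yield and a reporter signal near background. Your plan is the right way to narrow down why, though it may leave more than one cause standing.

Hold every dilution at 250 ng total with uninfected-cell RNA. If wild-type RNA remains active when diluted by the yield ratio while the mutant's is silent, you can reject dilution as the whole explanation. A mixture that signals less than the same amount of wild-type RNA with filler indicates inhibition.

Divide the eluate RT-qPCR values by recovered protein. Less measles RNA in the mutant lysate points to suppressed infection, which is plausible because E373Q signals constitutively. Equal lysates with less in the mutant eluate establish reduced capture, fitting the probable explanation that host RNA occupies the protein. If capture is equal, dilution, inhibition and binding to non-stimulatory viral RNA remain candidates.

Add a GFP pulldown for background, save some of each eluate for protein quantification, and go ahead.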